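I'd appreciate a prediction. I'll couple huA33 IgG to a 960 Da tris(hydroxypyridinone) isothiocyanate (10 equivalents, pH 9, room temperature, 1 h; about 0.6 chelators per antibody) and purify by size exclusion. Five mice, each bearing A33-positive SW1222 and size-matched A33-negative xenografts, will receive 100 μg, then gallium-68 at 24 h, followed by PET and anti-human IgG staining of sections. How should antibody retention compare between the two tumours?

Retention should be clearly higher in the A33-positive SW1222 tumours, with strong membrane-associated anti-human IgG staining, against weaker, diffuse staining from passive accumulation in the negative tumours.

Lysine coupling can impair antigen binding, but an average of 0.6 small chelators per antibody is a very light modification, and an hour at pH 9 is well tolerated by IgG. A33 is abundant and persists at the cell surface, and 24 hours allows substantial targeting. Both tumours also share the same circulating antibody supply.

Judge retention from the sections, since injected gallium also binds transferrin and can enter either tumour independently of the antibody.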